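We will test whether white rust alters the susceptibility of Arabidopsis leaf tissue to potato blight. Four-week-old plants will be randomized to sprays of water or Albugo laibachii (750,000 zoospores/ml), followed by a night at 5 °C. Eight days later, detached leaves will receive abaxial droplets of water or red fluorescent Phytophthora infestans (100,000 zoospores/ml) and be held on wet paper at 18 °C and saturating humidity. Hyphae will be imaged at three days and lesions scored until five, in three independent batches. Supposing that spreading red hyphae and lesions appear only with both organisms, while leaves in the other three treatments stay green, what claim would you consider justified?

Arabidopsis is normally a nonhost for Phytophthora infestans, so spreading growth would be striking, and the first question is whether detached leaves held at saturating humidity have simply lost their resistance. That would require the water-sprayed leaves to become susceptible too, since they share the cold night, detachment, incubation and blight inoculum. They remain green and uncolonized, so the handling is not sufficient. Nor can white rust alone explain the result, because those leaves develop no lesions, and the red label identifies the spreading hyphae as P. infestans even though both organisms are oomycetes. Randomization and three independent batches make a chance difference between plants unlikely.

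The justified claim is that prior infection with Albugo laibachii overcomes nonhost resistance in detached Arabidopsis leaves, allowing P. infestans to colonize the tissue and produce lesions under these conditions. Suppression of host defences by Albugo is a likely explanation, although the experiment does not test the mechanism. The design supports a clear yes to the question of whether white rust alters the tissue's susceptibility.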